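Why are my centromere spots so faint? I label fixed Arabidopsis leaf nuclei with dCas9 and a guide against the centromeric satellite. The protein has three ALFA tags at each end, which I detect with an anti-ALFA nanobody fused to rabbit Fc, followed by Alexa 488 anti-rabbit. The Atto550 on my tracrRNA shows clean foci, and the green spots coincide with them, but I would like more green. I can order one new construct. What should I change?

Best answer: Your green spots form as antibodies collect on the tags of each bound dCas9, so their brightness depends heavily on tag number. From three to twelve tags in total, the signal rises almost proportionally.

Order six ALFA tags, dCas9, six more ALFA tags and a histidine tag, in that order, with five-residue glycine-serine linkers between copies. Expect about twice your present signal. Keeping the arrays short seems kinder to dCas9, but it costs you half the brightness. Short linkers add nothing measurable, so changing those alone won't help. Don't jump to twelve per end either, because labelling weakens and background rises.

The evidence is narrow and comes from an abundant plant repeat, so check it yourself. Stain with both proteins at equal concentrations and measure 25 to 50 nuclei each. Calculate (green foci − green background) / (red foci − red background), taking background inside the nucleus but away from the spots. Inspect absolute brightness and background too, since the ratio can hide poor DNA binding.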